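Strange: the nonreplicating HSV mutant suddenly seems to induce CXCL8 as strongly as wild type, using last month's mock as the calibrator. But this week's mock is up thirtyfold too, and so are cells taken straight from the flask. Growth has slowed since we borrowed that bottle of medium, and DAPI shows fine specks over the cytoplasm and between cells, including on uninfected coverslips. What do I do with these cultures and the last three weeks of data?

This is very likely mycoplasma, possibly from the borrowed medium. It explains the specks, slow growth and raised CXCL8, since its lipoproteins stimulate TLR2. The mutant's apparent induction probably comes from using an old, clean mock as calibrator.

- Quarantine the cultures today, and save supernatant from dense cells grown for two or three days without antibiotics for mycoplasma PCR. Test other lines sharing the hood, and warn the lender.
- If positive, discard the cultures and opened reagents, then clean the hood, incubator and water bath. If negative, use a second assay and check for other bacteria before trusting the cells.
- Thaw a vial frozen before the bottle arrived, and test it before use and two weeks later.
- Test virus stocks and the mutant's complementing line, since either could reinfect clean cells. Regrow affected stocks from earlier seed, as filtration is unreliable.
- Treat only irreplaceable cells, for example with Plasmocin at 25 µg/ml for two weeks, and retest after two weeks off drug.

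Flag everything since the bottle arrived, and repeat any experiment you intend to rely on. Recalculating against same-day mocks is informative but cannot rescue the data, because contamination changes how cells respond. CXCL8 in archived mock cDNA can help date the onset. Then rerun mock, mutant and wild type together in clean cells.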